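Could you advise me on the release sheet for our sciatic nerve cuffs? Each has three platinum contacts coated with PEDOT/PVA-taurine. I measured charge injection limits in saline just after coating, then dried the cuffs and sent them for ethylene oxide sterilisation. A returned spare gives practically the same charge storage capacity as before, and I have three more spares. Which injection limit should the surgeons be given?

Give them a limit measured on the sterilised spares after full rehydration. Drying and ethylene oxide will probably have lowered it, even with storage capacity preserved, so your original figure may overstate safe charge.

Apply charge-balanced biphasic pulses in saline at your original phase width. Increase the current until the end-of-cathodic-phase voltage, minus the access voltage, reaches −0.6 V against Ag/AgCl. Multiply that current by phase width and divide by geometric area. Evidence is too sparse for a correction factor, so report this measured baseline, and recheck polarisation on the nerve.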